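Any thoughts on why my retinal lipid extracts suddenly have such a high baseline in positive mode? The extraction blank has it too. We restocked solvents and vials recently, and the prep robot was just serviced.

My first suspect is one of the new solvents, followed by the new vials or caps, then lubricant or cleaning residue from the service. The blank largely clears the retinal tissue.

First, run the gradient without injecting. If the baseline is still high, remake the mobile phases with a different lot of LC-MS solvent and fresh additive, then flush the system and clean the source if it persists.

If that run is clean, dry down your usual volume of each extraction solvent in rinsed glass and reconstitute as normal, checking the reconstitution solvent alone too. Then compare clean solvent shaken in a new capped vial with some dispensed by the robot into open glass. Replace whichever solvent or vial lot fails. If it's the robot, renew its wash solvents, flush with isopropanol and ask which parts were changed. If everything passes, repeat with a cap pierced as usual before shaking, since solvents such as MTBE can then reach the silicone behind the PTFE. If that's the source, try plain PTFE discs with a conical side-port needle, keeping vials cold and waits short because the discs don't reseal.

The spectrum may save you some work. Repeats 44 apart suggest PEG from detergents or plastics, 74 suggests silicone from septa or grease, and ions at m/z 391.28 or 338.34 suggest phthalate or erucamide from plastics.

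Hold back the remaining retinas until a full blank is clean, or extract by hand with tested supplies. Check internal standard responses in the affected runs for suppression.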